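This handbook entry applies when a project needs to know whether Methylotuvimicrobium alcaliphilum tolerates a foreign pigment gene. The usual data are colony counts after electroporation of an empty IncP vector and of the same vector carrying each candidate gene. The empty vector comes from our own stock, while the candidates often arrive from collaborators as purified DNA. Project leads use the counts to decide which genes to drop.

A quick reading blames empty plates on the gene, when DNA from Dcm⁻ or Dam⁻ Dcm⁻ E. coli can fail here whatever it encodes.

1. Prepare every candidate and the empty vector in Dam⁺ Dcm⁺ TOP10, so that missing methylation cannot mimic intolerance.
2. Repeat the electroporations together before dropping any gene. Include an original prep, because evidence for the host effect is limited.
3. If even the empty vector establishes poorly, consider a recipient cured of its native plasmid. That plasmid may compete with IncP vectors, including those introduced by mating.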